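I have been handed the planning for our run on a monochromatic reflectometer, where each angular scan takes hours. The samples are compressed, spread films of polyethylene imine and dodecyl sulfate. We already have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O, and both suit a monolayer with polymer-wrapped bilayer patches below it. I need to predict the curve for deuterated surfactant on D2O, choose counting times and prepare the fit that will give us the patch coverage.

A quick prediction would carry the existing coverage into the new sample, and I could end up counting for a feature that never appears. Patches may depend on isotopic composition. Even coverage of around 40% can become undetectable with deuterated surfactant on D2O, however well the other two contrasts agree.

So I will simulate every contrast from zero to beyond our present coverage. For the new one, I will start with the monolayer alone, deleting the bilayer and the polymer beneath it while keeping the polymer bound to the monolayer. My counting times must distinguish these cases.

What would I actually see? Each layer's scattering length density is Σφᵢρᵢ, the volume-weighted sum over its components, corrected for proton exchange. A 40% deuterated bilayer lies only about 0.15 × 10⁻⁶ Å⁻² from D2O, against 2.5 × 10⁻⁶ Å⁻² for a 60% polymer layer. Deleting only the bilayer would therefore change almost nothing.

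In the fit, I will share the chain, headgroup and bound-polymer parameters, with equal moles of chains and headgroups. The extended layers get common thicknesses, but each contrast gets its own volume fractions, with zero allowed. I will try this before bending the bound-polymer layer to suit one curve, and keep it only if it clearly beats a fully shared fit.

Next I will calculate Γ = Σφd/(N_A V) from each layer's surfactant fraction and thickness, Avogadro's number and the molecular volume. It should match the excess measured on air-contrast-matched water at Q = 0.01–0.03 Å⁻¹. Exceeding about 4.2 μmol/m² supports patches for that composition alone.

If I get zero, I will write "no extended structures resolved". The isotope mechanism is unproven, and film variability or misassigned polymer could contribute, so I should book repeat films and ellipsometry on all three compositions.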